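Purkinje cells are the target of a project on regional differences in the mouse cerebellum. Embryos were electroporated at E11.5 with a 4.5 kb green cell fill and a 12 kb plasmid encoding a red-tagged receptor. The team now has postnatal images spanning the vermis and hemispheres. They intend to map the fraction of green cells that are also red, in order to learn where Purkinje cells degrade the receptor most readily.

A quick map could report receptor degradation in cells that never received the receptor plasmid. To be red, a cell must first acquire the DNA, and tissue appears to slow large or relaxed plasmids as a gel does. The 12 kb construct should thus stay near the ventricular surface, while the small fill also reaches cells farther in.

In neocortex, this places the large plasmid in later-born, superficial neurons and leaves deeper ones with only the small plasmid, contrary to what dilution predicts. Purkinje cells form a monolayer, so the separation appears across territories. A thicker progenitor zone holds more cells beyond the slow plasmid's reach. Green-only cells are therefore expected to concentrate in the posterior vermis even if degradation is uniform.

Repeat the experiment with a fill near 12 kb, verify comparable supercoiling on an uncut gel, and mix at equal molarity. Calculate double-labeled cells divided by all green cells for each region, comparing regions within each animal. Because the penetration mechanism is inferred, confirm that two plain, size-matched reporters co-express across regions before attributing any remaining pattern to the receptor.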